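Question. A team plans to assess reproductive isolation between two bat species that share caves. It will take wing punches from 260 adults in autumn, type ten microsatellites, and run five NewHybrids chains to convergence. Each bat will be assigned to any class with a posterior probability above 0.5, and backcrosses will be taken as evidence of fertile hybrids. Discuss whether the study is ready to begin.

Model answer. The design counts uncommon types without asking how often common ones imitate them. Infrequent mistakes, spread over a large majority, can outnumber the real rarities. For example, viral RNA sequenced from artificial bloodmeals can look too diverse because scattered changes, probably from oxidative damage, pass as true variants.

Here the majority are pure bats, and chance sharing of allele lengths can imitate mixed descent. Convergence offers no protection, because every chain reads the same alleles. The team could infer fertile hybrids between species that never cross.

The study needs validation, since NewHybrids can mislabel roughly a tenth of pure individuals under these conditions, or about 26 bats. The team should add nearby and distant pure references, simulate parentals from them, and require more hybrid calls than the simulated error explains. Calls should also withstand Structure at K = 2 and reanalysis of subsets. Until they are confirmed, ideally with thousands of SNPs, the hybrids should be reported as putative, with no inference about fertility.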